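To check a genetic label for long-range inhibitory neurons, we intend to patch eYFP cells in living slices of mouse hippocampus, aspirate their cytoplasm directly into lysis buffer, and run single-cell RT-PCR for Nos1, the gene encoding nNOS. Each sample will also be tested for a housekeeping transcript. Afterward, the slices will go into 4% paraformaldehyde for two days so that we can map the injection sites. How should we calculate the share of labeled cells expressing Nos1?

Start from what produces a positive result. The cell must contain Nos1 mRNA, the pipette must collect it, and the reaction must amplify it. With clean blanks,

positive fraction = expressing fraction × probability of capture and amplification.

If the readout were nNOS immunostaining, fixation would enter the detection term. Two days in 4% paraformaldehyde conceals the protein in many of these neurons, and brief 1% fixation is then the remedy. Here the cytoplasm leaves a living cell before the slice meets any fixative, so the later treatment affects neither term.

The standard calculation therefore applies. Exclude failed harvests using the housekeeping transcript. Run bath-fluid and no-reverse-transcriptase controls to detect contamination, and a dilute positive RNA control to check sensitivity. Then take

Nos1-positive fraction = Nos1-positive valid samples ÷ all valid samples.

Because single-cell harvests can miss transcripts, report this as the fraction with detectable Nos1, with a confidence interval. Carry out the RT-PCR as designed, and keep the 4% fixation for mapping injection sites.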